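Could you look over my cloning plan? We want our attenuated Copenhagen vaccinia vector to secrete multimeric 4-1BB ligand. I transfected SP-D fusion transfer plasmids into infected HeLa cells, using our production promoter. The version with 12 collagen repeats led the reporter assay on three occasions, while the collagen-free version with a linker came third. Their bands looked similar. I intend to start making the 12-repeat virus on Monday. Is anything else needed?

A collagen-containing SP-D fusion can be secreted well from a plasmid in infected cells yet poorly from the viral genome, even with the same promoter. The loss can overturn your ranking, and three plasmid runs cannot reveal it. The evidence is limited to one partner, so check yours directly.

On Monday, start two viruses: your winner and the collagen-free linker version, with its N-terminal peptide and coiled coil intact. A second collagen design would be weak insurance, since both could fail together.

Once the stocks are sequenced and titred, infect HeLa cells side by side at equal multiplicity and harvest together. Titrate these supernatants beside your saved screening samples, recording the dilution factor that reaches one fixed, unsaturated signal. See whether the ratio between designs has changed.

Run a reducing blot against an epitope they share. Faint bands indicate low yield, while normal bands with little activity suggest faulty function or assembly.

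Keep whichever recombinant repeatedly delivers more activity per millilitre, after confirming that it replicates like the empty vector.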